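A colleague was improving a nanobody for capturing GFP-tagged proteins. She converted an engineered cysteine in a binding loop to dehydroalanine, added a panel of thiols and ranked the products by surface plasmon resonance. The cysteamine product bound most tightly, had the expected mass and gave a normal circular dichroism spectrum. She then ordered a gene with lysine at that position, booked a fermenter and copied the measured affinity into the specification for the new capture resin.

That affinity belongs to the chemically made nanobody and should come out of the specification. Lysine resembles the adduct in charge and size, but the ribosome installs only the L form. Dehydroalanine has no alpha-carbon stereocenter, so adding a thiol yields both D and L forms. The tighter binding could come from the D form or from a loop rearranged during the reactions. Neither mass nor circular dichroism excludes these possibilities.

Before fermenting, she should express a little of the lysine variant and put half through the full chemical procedure. She should then run both halves, the parent and the adduct over one chip at matched concentrations. The treated half shows whether processing alone helps. The gene can replace the chemistry only if its product reproduces the adduct's concentration response and binding kinetics.

Evidence on how often such swaps fail is thin, so this run must decide. Meanwhile, she should budget for modifying the cysteine precursor and assume that lysine loses the gain. It could even bind less well than the parent.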